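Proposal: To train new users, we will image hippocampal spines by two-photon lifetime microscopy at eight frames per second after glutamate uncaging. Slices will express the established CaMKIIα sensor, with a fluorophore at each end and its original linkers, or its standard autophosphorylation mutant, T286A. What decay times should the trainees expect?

Review: A heavily tagged subunit is standing in for one that must assemble to work. Added bulk can block contacts while resting signals look ordinary. In mouse clock tissue, a line with luciferase fused to one clock protein keeps nearly normal time yet responds less to that protein's partner, possibly because of the fusion.

To mislead here, the tags would have to disrupt the holoenzyme, whose neighbouring subunits prolong activity by phosphorylating each other. That appears to happen when the design is transferred to CaMKIIβ, which is why new isoform sensors need sizing. You are using the original α design, however, and it preserves holoenzymes.

Proceed as written. Expect roughly 7 seconds for wild type and 0.7 seconds for T286A, depending on recording conditions, and attribute the difference to autophosphorylation.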